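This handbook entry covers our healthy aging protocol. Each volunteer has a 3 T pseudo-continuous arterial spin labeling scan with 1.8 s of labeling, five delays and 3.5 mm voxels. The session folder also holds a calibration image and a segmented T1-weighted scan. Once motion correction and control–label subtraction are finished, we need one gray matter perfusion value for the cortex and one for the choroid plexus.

Most people first regress the signal on gray and white matter fractions. However, labeled water also reaches cerebrospinal fluid (CSF) and lingers there. Omitting CSF inflates cortical signal by roughly 10% and plexus signal by roughly 30%, even at routine delays.

1. Resample all three fractions, p, to the perfusion grid. Confirm that the plexus is labeled gray matter, since that coefficient will represent it.
2. Fit the Buxton model with an arterial term and subtract that term, because blood in transit is not perfusion.
3. At each delay, solve ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares in 5×5 neighborhoods. This matters most, because it keeps fluid signal out of mGM.
4. Fit the kinetic model to mGM to obtain perfusion.
5. Discard mCSF. It absorbs leftover arterial signal, so it cannot measure blood–CSF exchange.
6. Rerun without CSF as a check, since evidence of better accuracy comes only from simplified simulations. Including CSF should lower values mainly beside sulci and ventricles.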